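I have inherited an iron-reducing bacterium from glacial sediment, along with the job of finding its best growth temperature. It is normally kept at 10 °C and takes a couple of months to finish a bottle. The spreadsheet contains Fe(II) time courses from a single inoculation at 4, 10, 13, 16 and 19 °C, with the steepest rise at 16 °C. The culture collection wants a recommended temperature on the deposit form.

A first batch covers only a few generations, so its rate need not be one the cells can maintain. With inoculum fraction f, I get log2(1/f) doublings, just over two at 20%. The lead at 16 °C could fade, and might go on fading after the second passage.

I will therefore run triplicate lines at 13, 16 and 19 °C through at least three passages, with 10 °C as my reference. Every transfer gets the same dilution at the same Fe(II) concentration. Each rate will be the exponential-phase slope of ln(Fe(II)) against time, corrected for the medium blank.

Wherever rate or final Fe(II) keeps slipping relative to the reference, that temperature is out. Ambiguous lines get further transfers. The fastest stable temperature goes on the form. I should also book the 4 °C incubator for a year.

This behavior is known to me from just one ammonia oxidizer, and my iron reducer may not share it. Flat rates across passages would vindicate 16 °C.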